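How often does a mutant lack only what its label says? I've been reading about *Legionella* without IcmS, an adaptor that helps export certain proteins. On entering stationary phase, these cells also destroy a core part of the export machine. Proteins that never needed the adaptor then appear to depend on it.

The kinase BRAF tells a similar story. Its R509H mutation is used to ask whether a drug's effect requires two kinase molecules to pair. But it also loosens the binding of some drugs, so a missing response may just mean less drug bound. In both cases two things break, and one gets all the blame.

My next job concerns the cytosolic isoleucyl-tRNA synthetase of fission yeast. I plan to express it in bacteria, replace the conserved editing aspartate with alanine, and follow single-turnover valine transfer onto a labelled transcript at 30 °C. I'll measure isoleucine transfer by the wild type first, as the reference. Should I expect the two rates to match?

Editing is my intended loss, like the adaptor or the pairing. Transfer is my export machine or drug pocket, presumed intact. If it has slowed, I'll credit the enzyme with rejecting valine when the mutation is responsible. An earlier harvest rescues the *Legionella* experiment, but I have no known mechanism to sidestep, so I must measure the supposedly spared function, as with BRAF.

Although far from the synthetic site, this substitution slows steady-state charging severalfold in the budding yeast and *Streptomyces griseus* enzymes. Slower transfer itself is established only in the latter, so for mine it's a suspicion, which normal transfer in *E. coli* can't dismiss. I'll allow for anything from unchanged to fivefold slower. Using isoleucine in the mutant, I'll compare background-corrected product at three and forty wild-type half-lives: 0.88 would mean unchanged, and 0.5 threefold slower. Then I'll rescale my sampling and compare both amino acids in that mutant.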